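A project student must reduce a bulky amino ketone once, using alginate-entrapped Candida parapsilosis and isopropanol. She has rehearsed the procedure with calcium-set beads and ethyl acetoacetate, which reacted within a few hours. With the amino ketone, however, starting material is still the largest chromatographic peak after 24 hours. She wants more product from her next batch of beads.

**1. What should she change first, and how?**

She should try zinc as the gelling ion, because fresh zinc beads can convert sluggish ketones substantially further, including those with amine groups. She should drip the same slurry into chilled 2% w/v zinc chloride, leave the beads for 12 hours, and rinse them three times in 50 mM Tris at pH 7.5. Her rehearsal did not establish that calcium was best, as fast ketones finish similarly with either ion.

**2. Why is zinc's toxicity a poor reason to refuse?**

The yeast's carbonyl reductase, itself a zinc enzyme, can regenerate NADH from isopropanol, so survival may be largely unnecessary. The practical penalty is a steeper decline over repeated cycles. That favours calcium for prolonged reuse, but she needs one reaction.

**3. How should she verify the choice?**

Support is limited and the mechanism unproven, so she should run matched zinc and calcium beads on the amino ketone, compare conversion at 2, 4, 8 and 24 hours, and check enantiomeric excess.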